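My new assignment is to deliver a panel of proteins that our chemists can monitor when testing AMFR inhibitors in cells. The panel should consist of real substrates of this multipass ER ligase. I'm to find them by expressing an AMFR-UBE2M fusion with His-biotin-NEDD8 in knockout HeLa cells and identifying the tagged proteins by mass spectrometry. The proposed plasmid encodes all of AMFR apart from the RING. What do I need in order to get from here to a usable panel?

I can't choose a panel from a nearly empty list, so the construct matters most. The proposed fusion is expressed but labels poorly, and it doesn't detectably modify FAF2, a known substrate. Fusions of just CUE or CUE+G2BR give more labeling and do modify FAF2. Since FAF2 is membrane-anchored, wanting membrane substrates is no reason for me to rely on the long version alone.

Could the long one be misfolded or facing the wrong way? Possibly, but the cause is unknown, and I can choose without settling it.

First, I'll clone both short cytosolic fusions along with the proposed one.

Second, I'll transfect them in parallel into the knockout cells with tagged NEDD8. Plain AMFR sets my baseline. UBE2M by itself and a fusion unable to bind will show me labeling that doesn't require recognition.

Third, I need blots for the fusions, total NEDD8 conjugates and modified FAF2. I mustn't simply pick the darkest lane, as CUE might collect ubiquitinated proteins generally. More conjugates without FAF2 modification could mean background or a missing binding site.

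Fourth, I'll take two active constructs, if I have two, through nickel, streptavidin and mass spectrometry. The sizes of their lists won't tell me which is more specific.

Fifth, I'll look for FAF2 and BAG6. AMFR peptides earn no credit, because they probably come from my own construct.

Sixth, each new panel candidate needs endogenous co-immunoprecipitation, a purified-protein binding test, and denaturing ubiquitination assays with and without extra AMFR. I can use AMFR without its membrane region for the binding.

I should tell the chemists that the construct ranking rests on one benchmark substrate, and that we could miss proteins recognized inside the bilayer. I'll order all three fusions today and book the instrument once at least one both raises total labeling and modifies FAF2. Failing that, I'll redesign.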